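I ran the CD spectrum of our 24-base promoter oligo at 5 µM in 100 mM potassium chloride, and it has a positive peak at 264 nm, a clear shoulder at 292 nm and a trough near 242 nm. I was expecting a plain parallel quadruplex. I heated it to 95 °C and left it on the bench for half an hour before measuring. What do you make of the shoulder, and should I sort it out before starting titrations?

You most likely have a mainly parallel quadruplex with a minority of hybrid or antiparallel folds, perhaps trapped by the fairly quick cooling. It's worth a day to check, because ligands can shift that mixture and complicate your binding curves.

1. Reanneal first. Heat to 95 °C for five minutes in your KCl with 10 mM lithium cacodylate, pH 7.2, and cool overnight in the switched-off block. If the shoulder shrinks, it was kinetic trapping.
2. If it stays, melt at 0.5 to 1 °C per minute, following 264 and 292 nm. Different transitions suggest coexisting folds, common in promoters with spare guanines. Drop to 10 mM KCl if it won't melt.
3. If both melt together, it may be a single fold with some hybrid-type stacking. One band on a native gel containing potassium would fit that, though imino proton NMR is more decisive.

A reproducible shoulder is no reason to hold up titrations. Anneal one batch, record full spectra and report apparent affinities. Watch 292 nm as you add ligand, since a loss there with a gain at 264 nm suggests selection of the parallel form. I'd only redesign the oligo if you need a single structure.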